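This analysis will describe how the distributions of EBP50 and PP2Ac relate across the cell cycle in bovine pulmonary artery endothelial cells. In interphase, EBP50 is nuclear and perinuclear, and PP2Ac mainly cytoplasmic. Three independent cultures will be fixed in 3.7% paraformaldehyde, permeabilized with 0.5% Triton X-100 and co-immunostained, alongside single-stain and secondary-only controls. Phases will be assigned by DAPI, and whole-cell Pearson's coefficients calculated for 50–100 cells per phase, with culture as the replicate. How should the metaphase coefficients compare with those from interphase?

Pearson's coefficient came into imaging as a way to compare patterned signals, such as organelle markers. Reading it as evidence of association assumes that the proteins have distinct places they could occupy, so that matching patterns are informative. Interphase cells meet that condition, since nuclear EBP50 and cytoplasmic PP2Ac are bright in different pixels. Metaphase cells largely do not, because the nuclear envelope has gone and soluble proteins share one compartment.

Almost any two diffuse proteins could therefore correlate well at metaphase, helped by their shared exclusion from the chromosome plate. This effect could account for the entire change, which would matter if you were claiming binding. Your aim is to describe distributions, however, and the loss of separation is a real part of that description.

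Cell rounding could also raise the coefficient, because both channels track thickness and fall together at the edge. Confocal sections and a tight cell mask keep this contribution modest. Flat interphase cells have their own shared thickness gradient, and rounding is unlikely to outweigh the mixing of a large nuclear pool into the cytoplasm.

You should expect clearly higher coefficients at metaphase than in interphase, where values should be low to moderate, with some positive contribution from perinuclear overlap. They should fall again as daughter nuclei form and EBP50 re-enters them. Describe this as increased spatial overlap of EBP50 and PP2Ac during mitosis. A later claim of specific association would need an unrelated soluble protein for comparison and an interaction assay, but your present design answers the descriptive question.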